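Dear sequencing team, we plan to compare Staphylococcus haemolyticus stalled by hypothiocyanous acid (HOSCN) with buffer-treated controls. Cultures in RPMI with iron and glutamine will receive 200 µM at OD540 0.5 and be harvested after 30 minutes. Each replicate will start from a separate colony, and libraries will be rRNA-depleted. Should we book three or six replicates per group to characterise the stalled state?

Dear colleagues, our usual concern is replicates that aren't independent, but your separate starter colonies answer it.

Before counting samples, we'd ask whether the treatment will take hold, since the dose seems to have been fixed without a growth curve in this medium. The same concentration can be strong in one broth and weak in another, through chemistry or cell physiology, and composition is a poor guide to which. If your cultures don't stall, six replicates will just describe the wrong state more precisely, perhaps with enough expression changes to hide the mistake.

S. aureus COL gives grounds for suspicion. Although rich broth ought to quench HOSCN, 135–250 µM halts that strain for one to two hours in LB, while 250 µM scarcely slows it in supplemented RPMI. This is unexplained and may not extend to your species.

Please first test your highest dose in both media, using one batch, equal densities and buffer controls, over four hours. If only LB stalls, move to LB and titrate for a recoverable delay exceeding 30 minutes without loss of viability. If neither stalls, check the stock. Once the delay is reproducible, three replicates per group is a reasonable booking.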